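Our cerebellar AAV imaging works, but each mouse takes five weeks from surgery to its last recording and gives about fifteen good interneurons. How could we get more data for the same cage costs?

I'd aim for a shorter wait and more cells per mouse, since most of those five weeks probably go on waiting for expression. In order of likely return:

1. Shorten the wait. Stellate and basket cells can be bright by days 3–4 with direct synapsin expression, and those near the injection may die within one to two weeks. Your virus may differ, so follow the same cells every two to three days from day 3 in two mice. Combine injection, window and headplate surgery, start handling beforehand, and finish recording two to three days before damage is expected.
2. Record more fields. Inject three or four sites about 500 µm apart, 100–150 nl each, and visit new fields each session. Vessel maps and reference stacks prevent double counting.
3. Add planes. With a piezo or tunable lens, three planes 25–30 µm apart at about 10 Hz each could double your yield. Stay with one if you need fast timing.
4. Keep good mice longer. Two extra weeks adds 40% to the cost but could double the recording days. Stop when axons bead, cells vanish, nuclei fill or the window clouds.
5. Fill the cages. If you pay per cage and house singly, keeping compatible littermates together, where your protocol allows, may be the biggest saving.

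Before changing anything, tally why cells were rejected in your last few mice. Few labelled cells calls for better injection coverage (or earlier imaging if they're dying), motion for a stiffer headplate and a glass plug, and weak signals for trying jGCaMP8m.

If your main comparison is between animals, favour shorter, fuller cohorts, because extra cells from one mouse add little statistical power.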